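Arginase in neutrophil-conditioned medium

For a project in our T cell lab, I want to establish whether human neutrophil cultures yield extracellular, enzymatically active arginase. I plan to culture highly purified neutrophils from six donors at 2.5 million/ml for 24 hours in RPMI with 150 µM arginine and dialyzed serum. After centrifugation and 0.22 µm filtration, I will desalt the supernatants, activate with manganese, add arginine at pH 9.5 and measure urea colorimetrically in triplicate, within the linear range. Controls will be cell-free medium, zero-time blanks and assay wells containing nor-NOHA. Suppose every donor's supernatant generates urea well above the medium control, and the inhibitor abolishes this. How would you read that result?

Urea could appear in this assay without any neutrophil enzyme, so its source needs considering first. Serum can carry arginase, which dialysis would not remove, but the cell-free medium control measures that contribution. Urea formed during culture is largely removed by desalting, and zero-time blanks account for the remainder. Other compounds, including citrulline, can react in some urea assays, but a time-dependent signal abolished by nor-NOHA points strongly to arginase.

The enzyme might instead come from carried-over or contaminating cells. Centrifugation and 0.22 µm filtration exclude intact cells from the assay, although small vesicles may pass and would still be extracellular. Erythrocytes contain arginase, but they are an unlikely major source in highly purified preparations of neutrophils, which are themselves rich in arginase 1.

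Many neutrophils will become apoptotic over 24 hours, and some will lyse, so the enzyme could escape through cell death as well as degranulation. This would matter for a claim of regulated secretion. The stated question is only whether the cultures yield extracellular enzyme, and either route satisfies it.

Manganese loading and pH 9.5 are deliberately favorable conditions. They can reveal enzyme that works much more slowly near neutral pH with 150 µM arginine, well below its roughly millimolar Michaelis constant. The measured rate therefore cannot be translated into arginine depletion in culture or suppression of T cells. These are nevertheless appropriate conditions for detecting catalytically competent arginase, and neither further claim is being made.

I would read the result, with high confidence, as showing that neutrophil cultures from all six donors yield extracellular arginase that is enzymatically active under standard activating assay conditions. The risk of an artifact is low with these controls, so go ahead as planned.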